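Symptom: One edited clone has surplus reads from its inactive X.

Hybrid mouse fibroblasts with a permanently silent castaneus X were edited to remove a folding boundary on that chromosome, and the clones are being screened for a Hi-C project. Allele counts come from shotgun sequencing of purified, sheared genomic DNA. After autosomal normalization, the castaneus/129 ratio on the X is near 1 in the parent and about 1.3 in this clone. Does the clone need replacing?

Read counts measure copy number as long as each copy of a chromosome yields reads equally well. That condition can fail in Hi-C, where intrachromosomal contacts exaggerate the inactive X (Xi), sometimes more in refolded clones than in their parent. Such libraries call for counting interchromosomal pairs only. These counts, however, come from purified genomic DNA with no proximity ligation, so folding has no bearing on them. Use all the reads and take the surplus seriously.

Work from deduplicated, confidently mapped reads that cover strain variants. Divide castaneus/129 on the X by castaneus/129 summed over the autosomes, leaving out any that are clearly imbalanced. Check that the result lies outside the autosomal scatter, and plot it along the X to distinguish a whole-chromosome gain from a local duplication.

A uniform ratio of 1.3 suggests a second Xi in roughly 30% of cells, assuming each has one active X. Confirm this with a karyotype or X-paint FISH, then subclone or choose another clone for the folding work.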